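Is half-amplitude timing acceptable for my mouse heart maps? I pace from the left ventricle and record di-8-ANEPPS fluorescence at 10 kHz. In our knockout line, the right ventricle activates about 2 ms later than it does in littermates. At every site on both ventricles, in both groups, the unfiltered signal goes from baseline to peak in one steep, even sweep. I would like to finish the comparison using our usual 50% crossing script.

Yes, your usual script suits these recordings.

The 50% criterion gets into trouble when an upstroke has a fast rise followed by a slower climb. This often happens over the thin mouse right ventricle during left ventricular pacing, probably because the septum contributes light and activates at a different time. The added height moves the crossing about 2 ms later. With traces like that, you would retime by the derivative peak and still be cautious about any small remainder.

What settles your case is that every signal reaches its peak in one even sweep. You used a fast dye, sampled quickly enough to reveal a second phase, and looked before filtering, so you can trust that shape. There is no late component lifting the threshold.

For each trace, calculate the level halfway between baseline and peak, and interpolate the time at which the signal crosses it. Take the mean right ventricular time minus the mean left ventricular time in matched regions of each heart. Then compare genotypes with the heart as your unit, and report the difference with its confidence interval.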